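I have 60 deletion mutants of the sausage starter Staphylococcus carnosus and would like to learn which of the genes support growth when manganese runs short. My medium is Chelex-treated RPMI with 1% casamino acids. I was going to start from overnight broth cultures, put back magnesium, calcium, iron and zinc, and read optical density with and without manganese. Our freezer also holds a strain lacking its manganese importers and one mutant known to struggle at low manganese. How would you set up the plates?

Leave out iron and zinc along with manganese, in both the preculture and the screen, and add each metal back separately. As little as 1 µM iron can rescue a mutant that handles manganese scarcity badly, so your planned medium could make a real hit look normal.

1. Make the base by adding only 1 mM MgCl₂ and 100 µM CaCl₂ to your treated medium.

2. Prepare five conditions: base alone, base with 1 µM manganese, base with 1 µM iron, base with 1 µM zinc, and base with all three. If plates are limiting, screen with the first two and run hits on all five.

3. Grow the overnight cultures in the base, since broth carries metals over, and dilute 1:100 into the assay.

4. Pilot with wild type and your sensitive mutant. Wild type alone cannot reveal masking. If it barely grows, titrate in the smallest supplement that gives measurable growth, and confirm that the mutant still lags.

5. Run the collection. In each condition, calculate R = mutant growth / wild-type growth from blank-corrected optical density before the plateau. Candidates have R below one in the base and nearer one with manganese. Keep those that iron rescues too.

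6. Establish manganese specificity independently, because the base lacks several metals. Delete each candidate in your importer-deficient strain and see whether the defect, measured against that parent, worsens. Alternatively, check that calprotectin produces the defect while a variant unable to bind manganese does not.

7. Measure cellular manganese and a starvation reporter. Unchanged content with a stronger signal suggests increased demand rather than poor uptake.

8. Retest hits on different carbon sources and under oxidative stress, which can erase or even reverse a defect.

Evidence for iron masking is limited to one gene in one species. Many enzymes accept either metal, but that explanation is untested. Your iron wells will show whether masking occurs in S. carnosus.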